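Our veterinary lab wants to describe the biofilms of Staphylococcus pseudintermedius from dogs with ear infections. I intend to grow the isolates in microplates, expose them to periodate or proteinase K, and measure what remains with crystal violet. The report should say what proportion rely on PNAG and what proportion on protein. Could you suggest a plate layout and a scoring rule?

Build the layout around dispersin B, an enzyme that cuts PNAG. Among human clinical S. epidermidis grown in tryptic soy broth, some PNAG-dependent biofilms stay attached after periodate, even when a reference biofilm comes off. Those that also need protein then look protein-only. Findings vary by lab, with some reporting no such resistance, and they don't establish how your species behaves. You should therefore compare the reagents on the canine isolates themselves.

Give each isolate three sets of washed replicate wells, each paired with its own buffer:

- Use 200 µl of 20 µg/ml dispersin B for 30 minutes at 30°C.
- Use 10 mM sodium metaperiodate for two hours at 37°C.
- Use 100 µg/ml proteinase K for two hours at 37°C.

Reserve wells for S. epidermidis ATCC 35984 and a PNAG-independent biofilm. Require strong staining in buffer and removal beyond replicate spread.

Trust periodate only where it and dispersin B both work. For your proportions, count dispersin B responders as PNAG-dependent, count responders to both enzymes as mixed, and list PNAG as unresolved for the rest.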